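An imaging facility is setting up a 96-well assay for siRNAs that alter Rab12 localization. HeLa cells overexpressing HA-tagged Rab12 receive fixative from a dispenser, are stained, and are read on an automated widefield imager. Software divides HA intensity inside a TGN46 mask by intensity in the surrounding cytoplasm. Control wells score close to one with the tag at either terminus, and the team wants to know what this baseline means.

A quick reading would take a score near one to mean no Golgi binding, and could discard a real signal. Let G be Golgi-bound fluorescence and C the overlapping cytosolic fluorescence. After background subtraction, the score is approximately (G + C)/C, or 1 + G/C. Overexpression makes C large with either tag placement, pushing the score toward one. Since fixative immobilizes C, it must be reduced earlier in the program.

Set the dispenser for two slow washes with cold 110 mM potassium acetate, 2 mM magnesium acetate and 20 mM HEPES, pH 7.2. Follow with 40 µg/mL digitonin in the same solution, keeping the plate on ice for 5 minutes. Add a rinse, a 5-minute hold in fivefold solution and a final rinse. Dispense fixative only afterward.

With C now small, the ratio becomes unstable, so use background-subtracted Golgi intensity. This reports retained protein, not the fraction bound in life.

Extraction has not worked uniformly across labs. Pilot it beside unextracted and untransfected wells, confirming cell attachment, preserved TGN46 morphology and loss of soluble GFP.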